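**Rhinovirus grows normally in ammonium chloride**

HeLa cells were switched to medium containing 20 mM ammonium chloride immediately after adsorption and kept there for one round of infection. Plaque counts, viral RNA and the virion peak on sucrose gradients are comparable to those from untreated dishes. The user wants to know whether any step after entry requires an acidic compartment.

Answering "no" would clear stages that this design has not properly tested. The same 20 mM, introduced while virus is accumulating exponentially, can depress titer, RNA and new capsids even when constant exposure does little. Whether your strain behaves this way must be checked.

**Remedy:** Find the steep part of your growth curve. Begin treatment in different dishes at hourly or shorter intervals from before that stretch to beyond it, with matching medium changes in controls. Collect all dishes together. Rule out a requirement only if every start leaves yield intact and vesicle neutralization is confirmed.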